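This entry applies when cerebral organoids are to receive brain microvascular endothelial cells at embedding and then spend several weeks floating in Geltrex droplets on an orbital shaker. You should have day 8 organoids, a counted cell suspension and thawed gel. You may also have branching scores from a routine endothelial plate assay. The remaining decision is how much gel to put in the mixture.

Most people first try the plate assay's favorite, around 40%, or compromise near 60%. Both are too soft for dependable handling, since droplets already break easily at 60%.

1. Start at 80%, even if cells barely connect in it alone. The gel is a temporary carrier that releases them onto the growing organoid, where networks form.
2. Combine 20 µL of Geltrex with 5 µL of cells at 10 million per mL on ice. Tenfold higher doses deposit in layers.
3. Embed on dimpled Parafilm and set for 30 minutes at 37°C. Cells added after setting form less stable networks.
4. Rinse gently into anti-adherence-treated plates to prevent sticking. Feed endothelial and organoid medium at 1:7 with 50 ng/mL VEGF.
5. After three static days in expansion medium, shake in the maturation mixture at about 85 rpm, feeding every three to four days until day 40.
6. Check neighboring concentrations at equal cell density on shaken organoids, because the evidence is narrow and lots vary. Count intact droplets and examine CD31 networks and ingrowth. Dilute only if networks are inadequate and softer droplets hold.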